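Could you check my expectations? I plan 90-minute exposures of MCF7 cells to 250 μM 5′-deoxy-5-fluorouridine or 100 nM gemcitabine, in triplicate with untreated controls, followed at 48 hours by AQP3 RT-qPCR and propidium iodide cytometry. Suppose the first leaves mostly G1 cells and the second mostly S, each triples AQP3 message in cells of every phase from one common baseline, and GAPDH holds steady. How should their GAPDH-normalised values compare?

The normalised value depends on the average AQP3 message per cell divided by the average GAPDH message per cell, relative to the same ratio in untreated cultures. The culture average for AQP3 is the sum of each phase's expression multiplied by the fraction of cells in that phase.

The natural concern is that the drugs leave different phase distributions. If S-phase cells ordinarily carried much more AQP3 message than G1 cells, accumulation in S could imitate induction, while accumulation in G1 could conceal it. That requires a difference in expression between phases, however, and the stated conditions exclude one. With a common baseline b, every treated cell carries 3b. A culture with 80% of its cells in G1 averages 0.8 × 3b + 0.2 × 3b, or 3b, and a culture with 80% in S gives exactly the same sum. The phase fractions drop out.

The denominator could also matter, since arrested cells can enlarge and change their RNA content. To separate the two results, GAPDH would have to shift differently under the two drugs, but it is stipulated to hold steady. Differences in cell number or RNA yield affect both transcripts together and are removed by normalisation.

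Both treatments should therefore give about threefold the untreated value, and their ratio to each other should be about one. With amplification efficiencies near 100%, this corresponds to a ΔΔCt of about −1.6 for each drug. The propidium iodide profiles will differ, but under these assumptions that difference neither creates nor distorts the AQP3 increase.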